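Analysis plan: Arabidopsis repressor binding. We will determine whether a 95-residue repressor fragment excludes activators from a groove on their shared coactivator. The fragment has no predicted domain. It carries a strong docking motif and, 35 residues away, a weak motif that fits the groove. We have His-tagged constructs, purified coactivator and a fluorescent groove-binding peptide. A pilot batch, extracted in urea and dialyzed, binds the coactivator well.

All reported measurements will use fragment lysed cold and purified without urea, guanidine or heat. Local structure may let both motifs bind together, and dialysis may not restore it. The pilot's binding cannot settle this, because docking alone can sustain affinity while the groove stays mostly empty.

We will measure groove occupancy by peptide displacement and overall affinity without washes. A competition constant near the overall dissociation constant will indicate cooperation. Because evidence for such damage is limited, we will also compare native and pilot batches by displacement.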